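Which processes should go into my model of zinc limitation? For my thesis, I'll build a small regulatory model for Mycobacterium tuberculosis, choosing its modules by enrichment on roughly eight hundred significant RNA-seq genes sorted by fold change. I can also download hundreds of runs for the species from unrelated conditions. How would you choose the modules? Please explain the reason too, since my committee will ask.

Use those downloads to estimate each gene's variability across conditions, allowing for expression level. If it correlates positively with your genes' absolute log fold changes, regress it out and report enrichment from both rankings.

The reason is that variable genes show larger changes, which draws enrichment toward routinely variable pathways. That much is established in your organism. Whether those large changes are nonspecific is unsettled: they could be important responses, so adjustment may not improve accuracy. Start with modules found both ways, keep unadjusted-only ones as candidates, and add adjusted-only ones after independent confirmation.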